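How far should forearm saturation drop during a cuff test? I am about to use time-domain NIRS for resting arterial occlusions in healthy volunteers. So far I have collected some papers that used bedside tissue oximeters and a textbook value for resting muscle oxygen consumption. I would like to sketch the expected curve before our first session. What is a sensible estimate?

**Best answer:** Take your slope from a matching instrument, probe spacing and muscle. Bedside continuous-wave values and consumption calculations can be about 2.5 times too steep, because reported saturation depends on the algorithm and the tissue sampled. Sensing deeper need not mean falling faster.

For time-domain recordings on lean brachioradialis at 2.5 cm, sketch a 70% baseline losing about 4 points per minute. Baseline minus rate times duration gives roughly 58% after three minutes, if the slope holds. The evidence is thin, so check with a few pilot occlusions.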